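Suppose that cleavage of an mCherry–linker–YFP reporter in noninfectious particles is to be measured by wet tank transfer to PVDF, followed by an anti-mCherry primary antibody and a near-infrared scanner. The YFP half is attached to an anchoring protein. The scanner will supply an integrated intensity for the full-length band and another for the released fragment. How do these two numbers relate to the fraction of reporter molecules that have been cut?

The two intensities come from different protein species, and both are seen only through the mCherry half. Even a perfectly linear scanner measures only what reaches the membrane and binds antibody.

Let a lane contain N reporter molecules, of which a fraction f were cut. Let a be the signal per free mCherry molecule and b the signal per intact molecule, each including recovery and detection. The product signal is P = aNf, and the uncleaved signal is U = bN(1 − f). With k = a/b,

P/(P + U) = kf/(kf + 1 − f).

For a partly cut sample, this equals f only when k = 1. A small k makes substantial cleavage look slight. The ratio still rises with f at constant k, which is why it can follow broad trends.

For these reporters in virus-particle lysates, anti-mCherry gives a several-fold lower fraction than anti-GFP, and transfer-free release imaging fits the higher one better. That is known for one antibody pair with semi-dry transfer to nitrocellulose. Whether it carries over to wet transfer and PVDF is not established, so check as follows.

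First, run a partly cleaved sample in duplicate lanes, and probe one with anti-mCherry and one with anti-GFP. Second, compute P/(P + U) for each from unsaturated scans. Both lanes have the same f, so a much lower mCherry result shows that your setup is affected. Third, image mCherry release from permeabilized particles, in which the anchor retains uncut reporter, and read this alongside the anti-GFP result.

If an absolute figure must come from the mCherry blot, rearranging gives f = P/(P + kU). You can try measuring k by blotting equal molar amounts of fully cleaved and uncleaved reporter beside the samples, taking k = P(fully cleaved)/U(uncleaved). This calibration is untested for these reporters and requires a constant k.

Base the verdict on anti-GFP and release together, and leave the raw mCherry ratio for trends.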